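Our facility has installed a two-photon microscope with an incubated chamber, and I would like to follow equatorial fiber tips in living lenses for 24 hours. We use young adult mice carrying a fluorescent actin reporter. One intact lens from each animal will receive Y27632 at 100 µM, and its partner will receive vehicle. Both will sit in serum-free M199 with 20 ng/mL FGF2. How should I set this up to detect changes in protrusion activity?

The most useful change is to fill both chambers with medium containing 1 ng/mL FGF2. That is enough to keep young fibers near normal over your recording. At 20 ng/mL, FGF2 itself quiets basal protrusions and draws the tips closer together, leaving less activity to film. Pairing the eyes cannot correct this, because both partners would be affected. Do keep some FGF2, as lenses without it develop surplus protrusions and stress fibers.

Next, halve the Y27632 to 50 µM, because fibers look abnormal at 100 µM. Verify that the lower concentration is tolerated under your illumination, and hold the chambers at 37°C in 5% CO₂.

Record a vehicle pilot and compare its final stack with a freshly dissected lens, using the equatorial fulcrum as your landmark. You want smooth hexagonal bases on the youngest fibers and posteriorly directed lamellipodia on slightly older ones. The dose guidance is approximate, and even 1 ng/mL may dampen normal lamellipodia. If the pattern differs, test 0, 0.5, 1 and 5 ng/mL before booking the paired recordings.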